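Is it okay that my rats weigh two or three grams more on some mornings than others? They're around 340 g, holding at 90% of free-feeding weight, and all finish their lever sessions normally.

Yes, that's completely normal. Two or three grams is less than 1% of a 340 g rat, and a recent drink, a full bladder or a little food still in the gut easily accounts for it. With their weights holding at target and everyone finishing their sessions, your feeding schedule is working.

Keep weighing at about the same time each day, before the session and the daily ration. Judge each rat by its weekly average, since changing the food after every small rise or dip tends to create bigger swings. If that average drifts more than about 5 g from target, adjust the daily ration by a gram or so and give it several days to take effect. If they're young and still growing, remember to raise the target periodically in line with your protocol, so that it remains 90% of what they would weigh if fed freely.

What would deserve a closer look is a steady fall over several days, a sudden drop of 10 g or more, or a rat leaving food. In that case, check the water supply and the animal's teeth and general condition, and tell the veterinary staff if it seems unwell or keeps losing weight. For the variation you're seeing, just record the numbers and carry on.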